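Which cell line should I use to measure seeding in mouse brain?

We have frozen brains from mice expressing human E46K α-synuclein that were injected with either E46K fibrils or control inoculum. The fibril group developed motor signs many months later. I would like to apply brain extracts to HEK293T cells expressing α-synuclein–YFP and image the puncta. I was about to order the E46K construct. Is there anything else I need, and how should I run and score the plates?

Best answer: Order full-length α-synuclein–YFP carrying both E46K and A53T, and make that your main reporter. The E46K-only line can stay at background even when the brain is full of inclusions.

The likely reason is that a reporter has to adopt the seed's fold and also aggregate quickly. HEK293T cells divide about daily, so an aggregate that builds up over months in neurons may be diluted away in culture. E46K would provide the fit, and A53T the speed. That explanation has not been tested directly, and the evidence covers just one cell type, so confirm the choice in your own hands.

1. Pilot the double mutant beside the E46K-only line. Add wild-type and A53T lines if you have other seeds, especially multiple system atrophy seeds, which E46K blocks.
2. Use brain with independently confirmed aggregates as your positive control. Recombinant fibrils can light up lines that later miss brain-derived seeds.
3. Image about four days after adding extract, and divide total aggregate fluorescence by cell count.
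4. Compare each line with its own response to control-inoculated brain, since baselines differ severalfold. Keep the line that best separates known positives from controls, and expect considerable scatter.
5. Follow up negatives with phosphorylated α-synuclein staining and a blot for insoluble total α-synuclein. Aggregates in tissue with no signal in cells point to an unsuitable reporter. Seeding can also occur in mice without symptoms or phosphorylated inclusions.
6. Follow up positives by estimating leftover inoculum. Multiply the injected mass by the fraction of the brain loaded per well, then divide by well volume. The result should lie well below the detection limit from a fibril titration.

Spend most of your effort on the first two steps, because no scoring method can recover seeds that the reporter fails to propagate.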